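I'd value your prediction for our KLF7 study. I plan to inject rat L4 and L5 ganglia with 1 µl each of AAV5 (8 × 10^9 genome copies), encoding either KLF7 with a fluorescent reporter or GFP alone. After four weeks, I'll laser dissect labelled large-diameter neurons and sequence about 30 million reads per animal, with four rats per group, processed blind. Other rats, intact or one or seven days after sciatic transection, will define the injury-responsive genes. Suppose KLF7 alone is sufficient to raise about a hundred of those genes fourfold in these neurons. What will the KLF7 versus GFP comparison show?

Let's follow the RNA from the ganglion to the count table. We start with an injection that can itself induce injury genes. Both groups receive it, but if it had already pushed those genes near their ceiling, KLF7 would have little room to act. That would require a strong injury response persisting in most sampled neurons. Four weeks after a small injection, we expect a modest residue in a minority, and we can check Atf3 and Sprr1a in the GFP group against the intact rats.

Next we cut out labelled large neurons, which leaves most untransduced cells behind but brings along some satellite glia. If glia supplied a fifth of a gene's baseline signal, a fourfold neuronal rise would read as 3.4-fold. They would have to supply two thirds to reduce it to twofold, which is unlikely for most neuronal genes in these large cell bodies. Some RNA also leaves for the axons, but most stays in the soma we collect.

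Then we extract, amplify and sequence. Losses should affect a given transcript similarly in both groups. At 30 million reads, a transcript at ten per million yields roughly 100 to 300 usable counts, enough to see a fourfold change with four rats per group. Only scarce or variable transcripts should drop out.

We should therefore see Klf7 itself clearly raised and most of those hundred genes significantly upregulated, typically about three- to fourfold. They will overlap the injury-responsive set strongly, while representing only part of the full transection response.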